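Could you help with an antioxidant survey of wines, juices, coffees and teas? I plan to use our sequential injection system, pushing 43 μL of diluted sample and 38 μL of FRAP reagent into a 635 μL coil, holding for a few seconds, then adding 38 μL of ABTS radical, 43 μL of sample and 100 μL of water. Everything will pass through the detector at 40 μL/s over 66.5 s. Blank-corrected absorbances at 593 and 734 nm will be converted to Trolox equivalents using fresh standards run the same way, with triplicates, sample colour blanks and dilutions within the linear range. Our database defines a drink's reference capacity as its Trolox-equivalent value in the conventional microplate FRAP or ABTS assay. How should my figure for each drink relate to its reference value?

Calibrating both methods against Trolox makes them agree only if the drink and Trolox reach the same fraction of their microplate response by the time you read them. Your zones react for a few seconds plus transit, roughly a minute at most, whereas microplate assays usually run for about 4 to 30 minutes.

Trolox and ascorbate react almost completely within seconds in both assays. Many polyphenols in wine, tea and coffee have a fast phase followed by continued reduction of Fe(III) or ABTS radical over many minutes. Your standard will therefore give essentially its full response while these drinks give only part of theirs. Running standards the same way corrects for dispersion, but neither that nor the colour blanks and triplicates can recover the slow reaction.

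The shortfall depends on composition, so one correction factor is unlikely to work, and similar drinks could change rank. To measure it, run several drinks of each type by both methods. If you need database-compatible values, stop the flow for the reference incubation time, match the pH and temperature, and confirm agreement.

As planned, expect your figures generally to fall below the reference values, with ascorbate-rich juices closest and larger gaps for wines, teas and coffees. Report them as fast-reacting antioxidant capacity, with the reaction time stated.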